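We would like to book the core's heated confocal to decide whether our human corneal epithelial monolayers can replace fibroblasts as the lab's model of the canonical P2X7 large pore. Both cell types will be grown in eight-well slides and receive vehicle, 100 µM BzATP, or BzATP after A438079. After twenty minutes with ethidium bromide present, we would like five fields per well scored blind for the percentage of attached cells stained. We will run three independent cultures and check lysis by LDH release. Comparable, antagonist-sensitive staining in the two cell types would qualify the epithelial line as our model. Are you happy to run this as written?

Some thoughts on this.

The property being sought is the canonical large pore, but the recorded number is the fraction of attached cells with visible ethidium after twenty minutes. LDH release covers gross lysis, A438079 largely deals with BzATP acting at other receptors, and blind scoring across three cultures limits bias. Detachment could distort the denominator, though substantial loss should be obvious in the images.

That leaves the step from antagonist-sensitive ethidium entry to a fibroblast-like pore. Ethidium is a fairly small, singly charged cation of about 314 daltons, and it accumulates on nucleic acids. A slow or restricted pathway could therefore make nearly every nucleus positive by twenty minutes, just as a fully permeable one would. Scoring cells as stained or unstained would erase that difference.

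Is such a difference plausible here? Human P2X7 has truncated splice variants that can assemble with the full-length subunit, and dye permeability depends on the receptor's cytoplasmic tail and the surrounding lipids. I can't assume that a corneal epithelial line matches fibroblasts in those respects. It could signal through P2X7 and admit some ethidium while passing larger dyes poorly. That response would still be blocked by A438079 and release no LDH, so every planned control would pass while the wrong model was adopted. I can't be sure this line behaves that way, but I think the risk is substantial enough to change the acceptance criterion.

I wouldn't run it quite as written. I would keep the treatments and controls, add matched wells with a larger, doubly charged dye such as TO-PRO-3 or YO-PRO-1, and record uptake as fluorescence per cell over time. The epithelial line should qualify only if its antagonist-sensitive uptake rate for the larger dye is also comparable to that of the fibroblasts.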